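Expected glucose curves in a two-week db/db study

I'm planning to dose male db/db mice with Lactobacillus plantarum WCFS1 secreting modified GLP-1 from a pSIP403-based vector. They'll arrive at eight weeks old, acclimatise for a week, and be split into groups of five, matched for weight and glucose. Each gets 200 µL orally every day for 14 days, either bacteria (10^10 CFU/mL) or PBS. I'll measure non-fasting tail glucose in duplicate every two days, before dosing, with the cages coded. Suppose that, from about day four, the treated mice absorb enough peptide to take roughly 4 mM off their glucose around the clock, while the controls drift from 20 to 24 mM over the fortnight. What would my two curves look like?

Your curves would start together at about 20 mM, separate by day four, and then rise roughly in parallel, with the treated curve about 4 mM lower. Assuming a steady drift, the approximate means would be as follows.

| Day | PBS (mM) | Treated (mM) |
|---|---|---|
| 0 | 20 | 20 |
| 2 | 20.6 | 19 to 20.6 |
| 4 | 21.1 | 17.1 |
| 8 | 22.3 | 18.3 |
| 12 | 23.4 | 19.4 |
| 14 | 24 | 20 |

The controls climb by about 0.3 mM a day as their diabetes progresses. The treated mice have the same underlying drift with a fixed amount subtracted, so they dip as the peptide takes effect and then climb again. Their return to 20 mM by day 14 therefore represents an undiminished benefit. Because the effect lasts around the clock, sampling before each dose will capture it.

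With PBS as the comparator, you might wonder whether the bacteria themselves contribute. To redraw these curves, 2 × 10^9 CFU a day of the carrier would have to lower glucose by a few millimolar within a fortnight in severely diabetic mice. Any such probiotic effect is more likely to be modest and gradual, and since you have specified 4 mM from absorbed peptide, it would only widen the gap a little and leave the shape intact.

Your measured lines will be bumpier than the table. If non-fasting glucose has a standard deviation of roughly 3 mM between mice, five animals give a standard error of about 1.3 mM per point, so the gap will look larger on some days than others. Compare the whole time course, using a repeated-measures model or each mouse's area under the curve, and expect an average separation of about 4 mM from day four onwards.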